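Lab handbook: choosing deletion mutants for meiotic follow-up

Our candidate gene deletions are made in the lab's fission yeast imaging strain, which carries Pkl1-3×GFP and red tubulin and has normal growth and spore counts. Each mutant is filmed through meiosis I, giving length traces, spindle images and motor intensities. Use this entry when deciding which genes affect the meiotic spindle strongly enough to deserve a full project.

1. Treat the imaging strain as a probable partial pkl1 mutant in meiosis I. Its routine checks miss defects that could mask or exaggerate a deletion's effect.
2. Before ranking anything, film it beside an untagged Pkl1 strain in rich-medium mitosis, mating-medium mitosis and meiosis I. This distinguishes tag, medium and division effects.
3. Collect stacks every minute for three to four hours, through breakdown, and score protrusions by eye. They arise late and escape length measurements.
4. Compare duration, length, velocity and defect frequency within assembly, metaphase and anaphase. Expect short spindles, prolonged metaphase and widespread anaphase protrusions. Use about 20 cells per group, remembering that zero in n only excludes rates above roughly 3/n.
5. Rank candidates only on unaffected phases. For intensity, use sum projections one minute before the plateau, dividing integrated, background-subtracted GFP by tubulin to allow for spindle mass. Native levels may differ.
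6. Retest metaphase and anaphase phenotypes with untagged Pkl1 before assigning a project, because they may depend on the weakened motor.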